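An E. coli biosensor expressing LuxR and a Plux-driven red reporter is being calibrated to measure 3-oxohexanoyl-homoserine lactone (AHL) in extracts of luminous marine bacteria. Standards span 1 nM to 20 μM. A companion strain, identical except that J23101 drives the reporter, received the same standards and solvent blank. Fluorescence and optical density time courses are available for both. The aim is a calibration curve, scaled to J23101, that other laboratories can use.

Start from how the signal arises. Background-subtracted fluorescence F accumulates in proportion to cell density and promoter activity a. Averaged over exponential growth,

S = (dF/dt)/OD = k × a.

With the same instrument, backbone, reporter, ribosome binding site and junction, both strains share k, so it cancels in their ratio.

However, LuxR together with AHL can repress J23101 by a fraction r(c) at dose c. This loss is promoter-specific and does not cancel:

S_sensor(c)/S_ref(c) = [a_sensor(c)/a_ref(0)] × 1/[1 − r(c)].

Losing roughly three quarters of the reference, plausible at 20 μM, inflates the result about fourfold. Smaller losses between 10 nM and 1 μM mean that the curve changes shape too.

Because r(0) = 0, the solvent-only reference removes the unwanted factor. For every standard, calculate Relative Promoter Units as

RPU(c) = S_sensor(c)/S_ref(0).

Report that this reference had LuxR but no AHL. Evidence for the repression is limited, so use the dosed companions to estimate your own r(c) = 1 − S_ref(c)/S_ref(0). A specific drop should disappear without LuxR and spare a PlacIQ control.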